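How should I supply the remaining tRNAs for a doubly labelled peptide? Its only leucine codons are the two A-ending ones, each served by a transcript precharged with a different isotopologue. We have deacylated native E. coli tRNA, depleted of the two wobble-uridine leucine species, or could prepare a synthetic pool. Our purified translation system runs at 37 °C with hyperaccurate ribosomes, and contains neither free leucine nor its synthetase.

The native pool would put fully modified molecules alongside plainer relatives, and when unequal rivals seek one site, the weaker tends to be displaced. In codon splitting, retained native leucine tRNAs can take A-ending codons from transcripts, since even hyperaccurate ribosomes let a third-position C:A mismatch through. Making every competitor a transcript normally gives a cleaner division.

However, a tRNA needs an amino acid to be delivered efficiently by EF-Tu and to add anything to the chain. Your native leucine tRNAs start empty, and with no leucine or leucyl-tRNA synthetase they stay empty. They never enter the contest.

Use the depleted native pool for the other amino acids, add your two charged transcripts, and translate as usual.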